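Skimming, I would take fed cells given bafilomycin for a resting baseline, since the drug blocks only the last step of autophagy, the cell's recycling route. But it also raises an early signal, Beclin 1 phosphorylation, probably through oxidative stress, so starvation's effect can look too small. Stopping a pathway's end can disturb its beginning.

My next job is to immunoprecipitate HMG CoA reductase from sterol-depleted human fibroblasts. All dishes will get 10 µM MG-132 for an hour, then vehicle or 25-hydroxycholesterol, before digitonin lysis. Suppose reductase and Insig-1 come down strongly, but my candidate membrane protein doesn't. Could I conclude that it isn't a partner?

I too have a late step blocked in every dish while I measure an earlier one. Living cells respond to such a block, and controls that share it can't reveal the response. MG-132 is my bafilomycin, and partner binding my upstream signal.

The direction has to be known separately. MG-132 preserves reductase and increases bound Insig-1, yet can reduce bound UBIAD1, a real partner. The evidence is thin and the cause unproven, but a handsome control blot could have me discarding a true interaction.

I could write only "undetected in proteasome-inhibited cells". Before rejecting the candidate, I'll run vehicle and 1 µg/ml sterol, each with and without inhibitor, harvesting at 45 minutes to limit degradation. I'll use more cells if bait is scarce, and compare partner signal per unit of precipitated reductase.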